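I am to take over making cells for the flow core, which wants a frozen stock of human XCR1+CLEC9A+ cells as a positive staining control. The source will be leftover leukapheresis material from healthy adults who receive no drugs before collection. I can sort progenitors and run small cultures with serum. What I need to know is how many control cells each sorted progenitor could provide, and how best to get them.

Anyone's first instinct would be the familiar apheresis routine of cytokine expansion, then OP9/OP9-hDLL1. But these donors aren't mobilized, and their progenitors won't expand feeder-free. I should plate directly and, more importantly, exchange parental OP9 for human bone marrow mesenchymal stromal cells (MSCs), which multiplies live output by about ten and raises the marker-positive share.

Each round-bottom well gets 3,000 feeders, three quarters MSCs (16 Gy) and one quarter OP9-hDLL1 (30 Gy), in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. A day later come 1,000 CD34+c-KIT+ cells, 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. I'll replace half of that medium weekly and pencil in 45 broadly cDC1-like cells per progenitor, with fewer showing the complete phenotype.

Is this certain to work? No, labs report conflicting results, and my MSC lot is untested. I'll compare it with pre-expanded and cytokine-matched direct OP9/OP9-hDLL1 cultures in two donors, counting live and double-positive cells after 14 feeder days. MSCs get the job only if they lead decisively.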